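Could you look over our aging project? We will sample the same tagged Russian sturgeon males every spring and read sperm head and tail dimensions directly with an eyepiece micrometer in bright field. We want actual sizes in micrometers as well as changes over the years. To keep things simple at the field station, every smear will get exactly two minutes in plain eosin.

Replace the eosin before your first season. Two minutes swells these heads, and identical timing just repeats that bias every year. Brief exposure gives poor outlines, while Diff-Quik also enlarges heads, fixation notwithstanding.

Take Spermac to the station. After 5 minutes in its fixative, smears need 15 minutes drying in air at 37 °C. Pass them through A, B and C, allowing 1 minute and a tap-water rinse per solution, then dry and read at 1000×. Experience with this is limited, so check early slides for rounded heads or fading tail tips.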